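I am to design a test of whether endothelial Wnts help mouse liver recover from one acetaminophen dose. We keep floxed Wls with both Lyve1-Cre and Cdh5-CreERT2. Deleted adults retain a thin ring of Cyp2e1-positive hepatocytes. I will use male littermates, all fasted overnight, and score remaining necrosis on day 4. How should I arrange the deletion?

Most people would worry about variable glutathione stores, but matched littermates on the same fast take care of that as well as I can.

What bothers me is that a stain is my only evidence that these cells will respond. A marker can survive when a more demanding step fails, so it promises too much. Some donors' B cells, for instance, fire an early signal on meeting the cytokine IL-13, yet barely make the protein that should follow.

My marker is Cyp2e1, and my response is cell death. After a single CCl4 dose, mice already lacking endothelial Wls can show no detectable injury despite that ring. Acetaminophen also needs activating, so I could mistake a smaller wound for faster healing. That is only a suspicion, since even with CCl4 other zonation mutants show reduced or unchanged injury.

I will therefore use Cdh5-CreERT2, give acetaminophen first, and follow with three daily tamoxifen doses, treating Cre-only controls identically and including both genotypes without acetaminophen. A pilot must show whether deletion arrives soon enough. Before interpreting day 4, I will require comparable ALT/AST and necrosis during the first day.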